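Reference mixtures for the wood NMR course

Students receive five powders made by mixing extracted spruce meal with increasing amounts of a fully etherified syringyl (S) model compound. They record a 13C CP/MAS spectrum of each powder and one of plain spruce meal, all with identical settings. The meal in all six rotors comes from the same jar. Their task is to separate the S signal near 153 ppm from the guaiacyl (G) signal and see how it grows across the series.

Subtracting a softwood spectrum causes trouble when the sample's G lignin differs from the template's. In hardwoods it can about halve S/G, probably because softwood's 153 ppm shoulder removes real S intensity, and constrained peak fitting is then preferable. Here, all the G lignin comes from the very meal used as the template. The shoulders match, so ordinary subtraction is appropriate.

1. Phase and baseline-correct all six spectra consistently, because processing differences would survive as false signal.

2. Scale the plain spruce to each mixture at 148 ppm, where the etherified additive contributes little.

3. Subtract the scaled spectrum. This removes only the 153 ppm intensity that the spruce itself supplied.

4. Integrate the remaining S peak and divide by the area of the scaled spruce's G band, using the same limits throughout. This corrects for differences in rotor filling.

5. Confirm that the cellulose signals cancel and that the ratio rises in proportion to additive mass per gram of spruce. Laboratories report mixed results in separating S from G, so this direct check is worthwhile.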